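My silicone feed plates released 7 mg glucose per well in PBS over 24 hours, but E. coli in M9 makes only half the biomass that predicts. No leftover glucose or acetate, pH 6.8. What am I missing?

My first suspect is that the cells never received 7 mg. Unlike PBS, M9 contains about 19 mM ammonium, enough to roughly halve measurable glucose release from the standard silicone matrix (FeedPlate). The cause is uncertain, but ammonia may react with glucose inside the silicone. Check your plate type, since a high-release formulation can be almost unaffected. Finding no glucose or acetate at pH 6.8 fits cells eating everything they get. Run three cell-free wells each of M9, M9 without ammonium chloride and PBS at the culture's fill volume, temperature and shaking, measure glucose and remaining volume at 24 hours, and base your prediction on the complete M9 figure.

If M9 also gives about 7 mg, next is the biomass conversion, if you're using OD. A cuvette factor applied to plate reader values can alone give a twofold error, as can reading dense cultures undiluted. Dilute to below OD 0.4 in a cuvette, where one unit is roughly 0.4 g/L dry weight, or pool wells and weigh a washed, dried pellet.

Your assumed yield may also be generous. Slowly fed cells spend proportionally more on maintenance, so 0.35 to 0.4 g/g is more realistic than 0.5, though that explains only part of the gap. Grow a batch control on 2 g/L glucose. A similarly low yield there implicates the conversion or strain, while a normal one points to release or maintenance.

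Before increasing the feed, add nitrogen and buffer. The usual 1 g/L ammonium chloride supports only about 2 g/L dry cells, so it could be your next limit. The ammonium effect levels off around 20 mM, but extra salts can slow release osmotically, so recalibrate afterwards.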